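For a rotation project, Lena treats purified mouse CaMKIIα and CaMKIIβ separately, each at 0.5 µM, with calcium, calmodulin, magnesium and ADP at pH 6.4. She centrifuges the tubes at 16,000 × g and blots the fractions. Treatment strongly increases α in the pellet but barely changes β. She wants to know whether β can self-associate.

**Does the α result validate the negative for β?**

No. Clusters of β largely escape this force, probably being smaller or less dense.

**What should Lena do next?**

She should pre-clear her stock for 45 min, repeat the treatment, and spin induced and untreated samples for 30 min. Both spins require 100,000 × g and 4 °C.

**What if free holoenzymes pellet too?**

Untreated samples measure that background, so a rise in pellet/(pellet + supernatant) above them shows clustering. No correction can recover clusters that a gentle spin leaves behind.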